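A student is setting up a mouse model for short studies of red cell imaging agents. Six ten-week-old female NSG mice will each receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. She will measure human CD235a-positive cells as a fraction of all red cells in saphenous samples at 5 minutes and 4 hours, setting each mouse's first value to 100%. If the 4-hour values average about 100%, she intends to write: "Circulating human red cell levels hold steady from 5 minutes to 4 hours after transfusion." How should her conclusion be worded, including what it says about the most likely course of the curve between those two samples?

I have two matching endpoints, and "hold steady" describes everything between them. A flat line would be my natural guess if these cells simply mixed and persisted, so I need to ask whether they should. NSG mice lack lymphocytes and haemolytic complement, but retain macrophages and neutrophils, and human red cells are vulnerable to clearance within hours. Four hours without any loss would surprise me.

Could the measurement disguise a loss? The injection is over a tenth of the mouse's blood volume, but plasma shifts cancel in a fraction of all red cells. Small bleeds remove both species proportionately, and mouse red cell production is too slow to matter. The dose should give roughly 5 to 7% human cells, depending on the enrichment, although normalizing hides whether the first sample came anywhere near that.

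That makes me question the 5-minute anchor. Ordinary mixing should be largely finished, but human red cells are larger than mouse cells, and these arrive with human plasma, platelets and extra leukocytes. Aggregation or adhesion could temporarily hold some in the lungs, liver or spleen. Their release would lift the circulating fraction above the supposed 100%, and continuing clearance could bring it back through that value at 4 hours.

A dip followed by recovery would need late release to outrun clearance, while a plateau needs negligible clearance or a sustained balance. Early release followed by loss seems more natural to me, though these samples cannot establish it. For imaging, such a hump could be mistaken for the agent's own kinetics.

I would write: "The human fraction of circulating red cells was similar at 5 minutes and 4 hours. Intermediate levels were not measured and cannot be assumed steady; they most likely rose above the 5-minute value and then fell, as release of temporarily trapped cells gave way to clearance." I am confident about dropping "hold steady", but only modestly confident about that shape.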